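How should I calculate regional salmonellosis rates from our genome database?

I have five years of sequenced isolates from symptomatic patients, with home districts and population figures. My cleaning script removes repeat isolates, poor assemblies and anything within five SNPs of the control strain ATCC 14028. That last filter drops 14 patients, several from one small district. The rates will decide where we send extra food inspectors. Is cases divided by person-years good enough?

Yes, use cases divided by person-years, multiplied by 100,000, with Poisson intervals. But first restore those 14 patients as provisional cases. The 14028 lineage also lives outside laboratories and causes real illness, often with no core differences from stocks. It generally makes up less than one percent of surveillance Salmonella, but several lost cases could change a small district's ranking and hide a food source.

Remove a patient only on independent evidence of contamination. Ask each laboratory involved which controls it used on the relevant dates, and reculture stored specimens where possible. Check cleaned assemblies for engineered markers, which indicate laboratory origin, or added natural plasmids and prophages, which favour outside circulation. Most will have neither. Verify the provenance of related genomes, and review interviews for food, animal and laboratory exposures. A laboratory-acquired infection is still a case, though it gives no reason to inspect food premises.

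Show rates with and without the unresolved cases. Don't declare an outbreak in that district from similarity alone, since identical genomes occur in unrelated settings.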